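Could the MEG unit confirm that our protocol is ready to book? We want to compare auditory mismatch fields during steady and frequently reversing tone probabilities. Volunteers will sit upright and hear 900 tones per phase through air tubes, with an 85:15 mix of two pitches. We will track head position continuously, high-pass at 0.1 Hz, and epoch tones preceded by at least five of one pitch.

Thanks for sending this. One step discards most of your events, although your target is a modest variation in a larger response. Averages grow noisier as events are removed, and subtracting them adds their variances. The variation consequently becomes undetectable long before the response does.

That step is your epoching criterion. Treating the tones as independent, I get about 60 deviants per phase, before blinks take their share. You may well see a convincing mismatch field yet overlook its dependence on phase.

In lightly filtered EEG, demanding five predecessors can miss this interaction where demanding two reveals it. MEG has different noise, so I can only suspect the same here, but please make these changes before booking.

Specify a minimum of two identical predecessors in both phases, using each run's third tone as the standard. That should supply about 115 deviants per phase and reduce measurement error by almost 30%. Run both rules over your stimulus files to get the true counts. Then take the single-trial noise, σ, from a pilot recording and calculate σ√(1/n₁ + 1/n₂ + 1/n₃ + 1/n₄) from the four counts. Setting that against your expected effect and sample size should show whether either rule is precise enough. Register the five-tone version as a sensitivity analysis.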